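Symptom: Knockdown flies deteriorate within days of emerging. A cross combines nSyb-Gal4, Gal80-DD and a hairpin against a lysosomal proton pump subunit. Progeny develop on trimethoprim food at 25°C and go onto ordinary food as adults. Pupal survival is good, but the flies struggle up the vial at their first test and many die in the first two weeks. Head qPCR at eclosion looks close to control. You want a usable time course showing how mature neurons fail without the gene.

Most people respond by testing earlier and more often, assuming that degeneration is very fast. Extra time points cannot help if the damage predates eclosion. At 25°C, drug-stabilized Gal80-DD leaves considerable nSyb-Gal4 activity, so the hairpin can act throughout development. Impaired flies still eclose, and non-neuronal RNA in whole heads masks the knockdown.

The main remedy is to combine the drug with rearing at 18°C. Cold probably reduces Gal4 output and may help protect embryos and pupae, which do not feed.

1. Cool molten food to 50°C and vortex in solid trimethoprim at 0.29 g/L (1 mM). Keep it covered at 4°C for no more than a week.
2. Start knockdown and control-RNAi crosses on this food at 18°C. Hold the progeny there until they emerge, about three weeks later.
3. Put newly eclosed flies on drug-free food at 25°C.
4. Assay climbing on day 1 and every week, using five or more cohorts of 10–15 males per genotype. A normal start followed by decline supports adult onset. An immediate deficit suggests continuing leak.
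5. Score the hairpin's own cellular effect, such as accumulated autophagic cargo, in larvae raised at 18°C and 25°C, each with and without drug. Repeat in day-1 and older adults. Defects can appear even where a reporter is undetectable.
6. Immunostain a reporter on days 1 and 7 to verify that expression turns on.

This remedy rests on one driver and one hairpin, without direct measurement of knockdown, so treat step 5 as your validation. Report developmental knockdown as strongly reduced, since mild defects may remain.

The shift can complicate circadian or thermal work, and the antibiotic can affect microbiome or immunity experiments. Before changing systems, remember that GeneSwitch can leak uninduced and that temperature-sensitive Gal80 needs adults near 29°C, where they age faster.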